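Removing an antibody's sugars is supposed to provide an inactive control for immune killing assays. Yet a preparation that looks silent with cell lines can drive killing by primary natural killer cells at high doses. Weak contacts may add up, or a little intact antibody may remain.

Periodate is supposed to provide a sugar-free protein for binding assays. Some sugars withstand it, however, and one sugar-binding receptor can even bind better afterwards, possibly because inner sugars are uncovered. Neither treatment guarantees the zero that its name suggests.

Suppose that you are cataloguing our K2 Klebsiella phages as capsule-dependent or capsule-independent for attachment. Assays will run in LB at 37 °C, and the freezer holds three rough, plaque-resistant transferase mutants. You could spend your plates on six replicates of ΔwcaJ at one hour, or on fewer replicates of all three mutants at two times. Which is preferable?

Here the deletion is the treatment, roughness is the reassuring test, and adsorption may detect what survives. Extra replicates would only make a false "independent" label look precise. The parallels cannot tell us which mutant is cleanest.

Take the second design. Even ΔwcaJ can retain high-molecular-weight polysaccharide and bind most phage by an hour, whereas another rough mutant binds hardly any. The polymer is the probable cause, but experience elsewhere is mixed, so verify it in our stocks.

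1. Extract polysaccharide from about 10⁹ CFU of wild type and each mutant, removing lipopolysaccharide.
2. Run 12% SDS-PAGE, stain with alcian blue, and note material above 250 kDa.
3. Measure adsorption at matched densities at 10 and 60 minutes against cell-free controls, stopping wild type before progeny emerge.
4. Enter "possibly capsule-independent" only where binding persists without detectable polymer.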